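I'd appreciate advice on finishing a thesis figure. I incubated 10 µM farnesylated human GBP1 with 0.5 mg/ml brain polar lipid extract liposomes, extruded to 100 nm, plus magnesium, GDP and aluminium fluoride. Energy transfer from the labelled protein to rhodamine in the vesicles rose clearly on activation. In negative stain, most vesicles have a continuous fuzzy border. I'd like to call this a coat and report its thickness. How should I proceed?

You can call it a coat and measure it in the ordinary way. Misidentification is a concern with Folch fraction I, where activated GBP1 mainly forms free discs and stacks, even with extra anionic lipid, unless cholesterol is added. You used brain polar lipid extract, which supports stable coats, and your fluorescence and images agree. There is no reason to change the preparation.

1. Make replicates at your present protein and lipid concentrations. Use 200 µM GDP, 300 µM AlCl3 and 10 mM NaF in the magnesium buffer, allowing 10–15 minutes at room temperature. Stay with this activator, because assembly with GTP is short-lived.

2. Dilute each reaction tenfold just before staining. Prepare vesicles alone to show an undecorated edge, and activated protein alone as the routine companion control.

3. Record fields from several grid squares at a calibrated magnification. Choose intact, well-separated vesicles by criteria set beforehand, and note what proportion carry a border.

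4. Measure perpendicular to the membrane, from its outer edge to the end of the fringe, at several positions around each vesicle. Average these to obtain one value per vesicle.

5. Report the mean and spread for each independent preparation. Expect something near 28 nm. That figure comes from cryo-EM, so a modest difference after staining and drying is unsurprising.

6. Show the energy transfer result beside the micrograph. For Alexa Fluor 488 and rhodamine excited at 495 nm, plot I590/(I590 + I520) before and after activation, corrected for direct acceptor excitation. If you want to describe binding as saturated, include a protein titration, which should level off around your current concentration.

Results with brain extracts vary between laboratories, so record the lipid lot and repeat your fluorescence check when you open a new one. For this batch, go ahead with the figure.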